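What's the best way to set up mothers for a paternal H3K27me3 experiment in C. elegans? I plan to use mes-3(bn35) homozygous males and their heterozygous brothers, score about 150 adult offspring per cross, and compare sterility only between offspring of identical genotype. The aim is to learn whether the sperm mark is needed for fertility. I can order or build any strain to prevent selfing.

Most people would worry about confusing the inherited mark with the inherited mutation, but comparing identical genotypes takes care of that. The riskier word is "any", which treats the background as neutral equipment. Systems with capacity to spare can absorb a loss, so what you detect depends on how hard they are being pushed. Knock down the secretion factor SEC23A, and transport suffers mainly in cells crowded with cargo, probably because a sister protein suffices in the rest.

Your mothers may set how hard the offspring are pushed. Choose forgiving ones, and you could report that the mark doesn't matter, or that zygotic MES-3 replaces it.

The sterility is said to require maternal mes-3/+ together with fem-2(ts). There's no known mechanism and little comparative evidence, but don't assume that fog-2 will do.

Build mes-3(bn35)/hT2-GFP; fem-2(b245ts), maintain it at 15 °C, and draw both parents from it. A generation ahead, transfer L4s to 24 °C. Their GFP-positive daughters are your mothers, once you've checked that they give no self-progeny. Keep fathers, matings and offspring at 15 °C, and run three independent experiments. With unmarked sperm, expect about nine-tenths of homozygotes and nearly three-quarters of heterozygotes to be sterile. A zygotic copy thus protects only modestly, and if a different design gives fertile broods, test its feminizing mutation and rearing temperature first, one at a time.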